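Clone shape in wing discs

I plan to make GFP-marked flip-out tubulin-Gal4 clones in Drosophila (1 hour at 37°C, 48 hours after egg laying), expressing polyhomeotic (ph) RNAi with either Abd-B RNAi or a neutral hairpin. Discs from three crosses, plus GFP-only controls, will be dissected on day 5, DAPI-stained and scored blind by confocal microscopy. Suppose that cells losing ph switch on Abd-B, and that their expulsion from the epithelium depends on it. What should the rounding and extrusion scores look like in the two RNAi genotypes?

My first concern is whether the Abd-B hairpin can keep up with the derepression, since leftover protein could sustain expulsion and make Abd-B look dispensable. However, both hairpins come on together, and Abd-B transcription should rise only after existing Ph has decayed. Wing cells start with essentially no Abd-B protein to clear, so the knockdown has a head start and roughly three days to act. To erase the difference, it would have to leave most clones above the expulsion threshold. With a working hairpin, I think a few escaping clones are much likelier, and Abd-B staining would identify them.

I also wonder whether a second UAS construct could weaken ph knockdown by sharing Gal4 and so mimic rescue. The neutral hairpin matches that load, so I can set this aside.

I therefore expect ph RNAi with the neutral hairpin to give high rounding and extrusion scores, with compact, smooth-edged clones bulging or pinching out of the epithelium. With Abd-B RNAi, extrusion should fall clearly and clones should be more irregular and better integrated, approaching the GFP-only controls. Some rounding may remain, because losing ph also derepresses other genes that affect cell affinity.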